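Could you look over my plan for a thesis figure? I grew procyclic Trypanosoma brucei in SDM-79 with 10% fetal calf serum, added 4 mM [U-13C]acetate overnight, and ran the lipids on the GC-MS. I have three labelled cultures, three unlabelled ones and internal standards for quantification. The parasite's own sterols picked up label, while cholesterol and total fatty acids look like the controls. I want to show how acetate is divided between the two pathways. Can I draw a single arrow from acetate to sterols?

Measure incorporation with 14C before drawing it. Fatty acids are five to ten times more abundant than sterols, and serum can fill that pool. Equal acetate input would therefore give five to ten times less excess enrichment, which can disappear into natural 13C background.

1. Divide independently estimated tracer carbon incorporation by each pool's total carbon. If the result approaches your control scatter, GC-MS cannot settle the question.
2. Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine and leucine constant.
3. Extract the lipids and transesterify in methanol and sulfuric acid (40:1) at 80°C for an hour.
4. Separate methyl esters from sterols by thin-layer chromatography and count both bands.
5. Divide band dpm by the medium's dpm per nmol of total acetate, then by hours and cell number.

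Expect roughly similar incorporation, although the split depends on metabolism. Keep your 13C data to identify the sterols being made, and label the fatty acid result "below detection".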